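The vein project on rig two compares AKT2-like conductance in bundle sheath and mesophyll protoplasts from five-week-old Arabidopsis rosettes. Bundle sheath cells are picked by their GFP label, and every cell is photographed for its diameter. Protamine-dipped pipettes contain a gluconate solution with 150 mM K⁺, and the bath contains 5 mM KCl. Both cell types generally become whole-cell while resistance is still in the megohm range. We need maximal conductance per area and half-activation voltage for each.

1. **Make contact with the amplifier already commanding 0 mV.** Waiting near E_K for the seal to tighten is the familiar habit, but protoplasts that open this early often respond with escalating inward current and are lost.

2. **Allow about ten minutes at that setting.** Proceed once the current has dropped and flattened. If it keeps moving inward, the cell is probably failing.

3. Log access and input resistance from small test steps. There is too little driving force near zero for holding current to reveal a leak.

4. Record without P/N subtraction. Most of the AKT2-like conductance can remain on at this hold, so subtraction would take away signal. Accept the open channels for the sake of survival.

5. Run from +120 down to −160 mV in 20 mV intervals, one second each, finishing every pulse with a 30 ms ramp from +70 to −70 mV. The positive end shuts the channels and exposes the background.

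6. **Go back to 0 mV for 20–30 seconds after every sweep.** These cells cope with brief hyperpolarization much better than with sustained negative holding.

7. Confirm that each ramp is straight, and divide its slope by πd², where d is cell diameter. This gives a conductance G comparable across cell sizes.

8. Apply the junction correction for your solutions, since zero on the dial may really be around −23 mV.

9. Fit cells individually to G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]), using corrected step voltage V and RT/F ≈ 25 mV. This yields background G_b, plateau G_max, gating charge z and half-activation voltage V½. Compare G_max − G_b between tissues, because it excludes leak.

10. Locate the ramps' intersection, then repeat in higher K⁺ to test selectivity. This reversal potential should shift positively, although other permeant ions can keep the shift well below Nernstian.

Our choice of hold rests on uncounted experience from one laboratory. Anyone needing a negative hold should first compare stability and survival on spare cells.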